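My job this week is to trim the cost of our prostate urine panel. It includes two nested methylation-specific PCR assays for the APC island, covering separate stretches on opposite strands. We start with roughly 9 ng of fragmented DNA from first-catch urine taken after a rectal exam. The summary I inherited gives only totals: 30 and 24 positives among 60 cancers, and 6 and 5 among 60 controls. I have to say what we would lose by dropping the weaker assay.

Dropping it loses no cancers only if its 24 men are all among the other 30, and totals cannot tell me that. At this input I should expect otherwise. The assays need different fragments and different converted strands, and either template can be missing from a given tube. Neither the exam nor nesting guarantees that it gets there.

I will start with independent detection: U = 30 + 24 − (30 × 24)/60 = 42. Men who shed more tumor DNA favor both assays, so I will scale the gain by k = 0.7. That gives 30 + 0.7 × 12, or about 38. Removal could cost around eight cancers.

For controls, U = 10.5, which discounts to about 9. Removal might therefore spare three false positives.

There is little evidence behind that k, and this pair might overlap much more or less. Before recommending anything, I need both results for each man. I will count the cancers positive by either, C, calculate k = (C − 30)/12, and bootstrap patients for an interval. Then I can weigh the actual added cancers against the added false positives.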